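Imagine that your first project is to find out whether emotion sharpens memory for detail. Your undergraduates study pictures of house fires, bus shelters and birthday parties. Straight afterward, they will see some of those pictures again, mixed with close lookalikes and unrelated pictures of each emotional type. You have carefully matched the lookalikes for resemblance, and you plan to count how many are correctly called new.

Now picture two students facing a lookalike bus shelter. One thinks, "The bench was on the other side." The other thinks, "I don't recall any shelter." Both press "new," and you credit both with precise memory. Your careful matching cannot separate them, and neither can confidence ratings, since both may feel certain.

Give them three keys, with scripted instructions: "old" means identical, "similar" means resembling a studied picture, and "new" means completely new. For each person and emotional category, take the proportion of lookalikes called similar and subtract the proportion of unrelated pictures called similar. Compare these lure discrimination indices in a repeated-measures analysis.

This choice can reverse your conclusion. If shelters seldom come back to mind, neutral scenes can lead on "new" answers while trailing on "similar" answers. So inspect where the missing "similar" answers went. A shift toward "old" suggests confusion, and a shift toward "new" suggests failed retrieval.

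The evidence is limited to young adults tested immediately, so score both answers and see whether your own rankings disagree.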